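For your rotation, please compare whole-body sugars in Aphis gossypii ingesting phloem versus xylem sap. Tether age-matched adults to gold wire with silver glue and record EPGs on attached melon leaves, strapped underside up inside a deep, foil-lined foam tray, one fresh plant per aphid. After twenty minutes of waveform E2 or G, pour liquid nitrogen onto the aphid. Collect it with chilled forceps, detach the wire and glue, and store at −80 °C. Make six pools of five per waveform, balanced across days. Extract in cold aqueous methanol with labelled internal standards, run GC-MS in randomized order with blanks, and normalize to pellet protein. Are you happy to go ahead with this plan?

The first thing we need is for each aphid to be frozen in the state its waveform reports. E2 marks phloem ingestion and G marks xylem ingestion, and pouring nitrogen onto such a small insect should stop metabolism almost at once. It has little opportunity to withdraw its stylets or respond to handling. The deep tray contains the nitrogen and the aphid, while the straps steady the leaf. Freezing injures the plant, but each aphid gets a fresh one, so that injury cannot affect the next recording.

Could the handling bias one group? Both carry the same wire and glue, which are removed before extraction. Phloem feeders may give a more sugar-rich extract that derivatizes differently, but labelled standards should largely correct for that. Xylem feeders may differ in water content, which would distort a comparison by fresh weight. We are dividing by pellet protein, which should barely change over a short feeding bout in age-matched adults. Five aphids should also provide enough of the major sugars for GC-MS.

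Then we have the meaning of the comparison. Phloem feeders will carry sugary sap in their guts, but gut contents belong in a whole-body measurement. Twenty minutes may not clear an earlier meal or reset trehalose, and aphids often drink xylem when dehydrated, so the groups may have different recent histories. Those points would undermine a claim that twenty minutes of ingestion caused a change in tissue metabolism. Our question is simply how aphids in the two feeding states differ, and the recordings already preserve each animal's feeding history on the leaf.

I am happy for us to go ahead as planned. I am fairly confident that the risk of a handling or normalization artifact is low, and that the results will describe the whole-body sugars associated with each kind of ingestion.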